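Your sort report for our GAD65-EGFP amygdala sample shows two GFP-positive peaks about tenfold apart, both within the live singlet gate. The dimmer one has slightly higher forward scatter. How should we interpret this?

Most likely these are two real populations, but don't assume both are GABAergic. In the basolateral amygdala, the common GAD65-EGFP line appears to label many principal neurons, which could be your dimmer, larger cells. So could basolateral interneurons or central amygdala neurons, while the bright, smaller ones could be intercalated cells. Forward scatter only roughly reflects size, and brightness cannot establish identity.

- First, overlay a GFP-negative amygdala sample and plot GFP against a neighbouring channel. Autofluorescent cells fall on the diagonal and can be gated out.
- Next, sort the peaks separately and inspect them under a microscope. Negative cells carrying green debris would call for gentler trituration and better cleanup.
- Then run qPCR for Gad1 and Gad2, Slc17a7 for principal neurons, Foxp2 for intercalated cells, and Aqp4 for contamination. Cleaner sorting won't remove principal neurons that are themselves green.

If both are GABAergic, keep both, since gating on brightness would bias your subtypes. If Slc17a7 is high or their identity remains unclear, stain sections for CaMKII and FoxP2 and compare native GFP brightness.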